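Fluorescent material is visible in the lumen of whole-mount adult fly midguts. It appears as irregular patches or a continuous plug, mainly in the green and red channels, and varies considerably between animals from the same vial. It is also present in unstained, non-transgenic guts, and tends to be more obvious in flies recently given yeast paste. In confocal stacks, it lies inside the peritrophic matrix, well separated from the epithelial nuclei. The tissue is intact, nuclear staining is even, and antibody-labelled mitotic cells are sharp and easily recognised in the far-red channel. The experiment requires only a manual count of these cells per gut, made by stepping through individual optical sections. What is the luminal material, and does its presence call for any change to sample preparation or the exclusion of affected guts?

The material is almost certainly autofluorescent food, chiefly yeast, and it calls for neither a change in preparation nor the exclusion of any guts. Yeast and other ingredients of fly food fluoresce broadly in the green and red channels. Its presence in unstained, non-transgenic animals rules out the antibodies and transgenes, and its position inside the peritrophic matrix is where a meal should be. Flies from one vial differ in how recently and how much they have eaten, which explains the range from patches to a solid plug.

It does not compromise this measurement, because the mitotic cells lie in the epithelium, are sharply labelled in a different channel and are scored in individual optical sections. Excluding full guts could actually bias the result, since feeding influences stem cell division.

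The count can go ahead on the existing samples in the usual way:

1. Use the same boundaries for every gut, normally from just behind the proventriculus to the junction with the Malpighian tubules, and score blind to group.
2. Step through the far-red and nuclear channels with green and red hidden, covering both the near and far walls of the gut.
3. Count a cell when its label corresponds to a nucleus or condensed chromosomes in the epithelium, treating an anaphase or telophase pair as one division. Marking each with the Cell Counter or multipoint tool in Fiji prevents counting it again in the next section.

For figures, a single section or a short projection through the epithelium will leave out most of the luminal signal. Clearing the lumen would only be worthwhile for a later experiment that measured faint green or red fluorescence in projections or widefield images. A few hours on 5% sucrose before dissection usually reduces it, although that changes nutritional state and would need to be applied to every group. For these mitotic counts, keep the feeding routine as it is.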